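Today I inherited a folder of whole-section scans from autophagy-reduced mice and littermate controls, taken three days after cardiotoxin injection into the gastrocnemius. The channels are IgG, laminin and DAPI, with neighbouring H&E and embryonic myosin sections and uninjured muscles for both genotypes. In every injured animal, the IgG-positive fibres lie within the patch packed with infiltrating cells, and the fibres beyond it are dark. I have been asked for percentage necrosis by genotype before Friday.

A rushed number would be wrong if I sampled only the brightest fields or treated each fibre as a replicate. The first would inflate the damage and the second would inflate my confidence, so I need whole sections and one value per mouse.

Could the stain itself mislead me? IgG reports permeability, and in muscle with reduced autophagy it can fill fibres that apparently survive. The evidence for that is narrow, but the pattern is recognisable: positive fibres of normal size and shape, with peripheral nuclei, spreading through tissue with no infiltrate. Those would need their own category and a look at their fate around day 6. In these scans, however, all the positive fibres sit inside the infiltrated lesion in both genotypes. There is no such zone, and conventional counting is adequate.

1. I will have the files coded so that I score without knowing genotype.
2. I will use IgG thresholds fixed beforehand from each genotype's uninjured muscles.
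3. I will outline fibres from laminin across each section, excluding folds and tears by the same rule throughout.
4. I will count IgG-positive fibres as necrotic, checking the outlines against H&E. Regenerating fibres expressing embryonic myosin and any unreadable profiles will get their own tallies.
5. I will calculate percentage necrosis as 100 × necrotic fibres / all fibres in the section.
6. I will trace the infiltrated lesion, record its area and divide the necrotic count by that area. This distinguishes a larger lesion from a more densely affected one.
7. I will decode the files and compare genotypes, showing each mouse as a point.

If the mutants have more necrotic fibres, I will note that either more death or slower clearance could produce that at day 3. The images I already have are enough for Friday's figure.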